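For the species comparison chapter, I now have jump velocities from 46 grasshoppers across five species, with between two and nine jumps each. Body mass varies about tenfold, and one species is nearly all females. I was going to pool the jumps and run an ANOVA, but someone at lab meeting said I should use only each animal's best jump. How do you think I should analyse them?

I'd use a mixed model on all the jumps, because pooling treats repeats as independent animals. Best jumps suit questions about maximum performance, but favour animals given more attempts.

1. Exclude slips by a consistent rule.
2. In R, with lmerTest, fit log(velocity) ~ species + log(mass) + sex + (1 | animal), and check the residuals.
3. Compare species with Tukey-adjusted contrasts in emmeans, both with and without mass. Where masses barely overlap, size and species are hard to separate.
4. Repeat with females only, since one species tells you little about males.

If maximum performance is your question, also analyse the best of each animal's first two jumps, which equalises effort. Plot one point per animal and report your sample size as 46.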